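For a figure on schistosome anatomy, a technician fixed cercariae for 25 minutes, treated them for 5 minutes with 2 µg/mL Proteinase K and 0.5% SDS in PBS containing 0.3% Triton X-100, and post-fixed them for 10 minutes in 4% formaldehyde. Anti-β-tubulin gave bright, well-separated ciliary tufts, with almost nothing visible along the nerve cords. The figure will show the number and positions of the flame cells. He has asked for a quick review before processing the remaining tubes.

Process the remaining tubes in exactly the same way. Proteinase K causes trouble when the nervous system is the target, because it impairs synapsin staining and often removes neural tubulin labeling, probably by digesting epitopes. Synapsin work would call for a 2-hour fixation and 20 minutes in 1% SDS in PBS with no enzyme. This figure, however, concerns flame cells, whose cilia remain strongly labeled after brief digestion. Dark nerve cords are expected, and they make the tufts easier to pick out.

He should keep the short fixation, the 5-minute digest and the 10-minute post-fix, then block and apply the antibodies as before. Timing the digest consistently will help keep the tubes comparable. For counting, he should collect stacks through the full depth of each animal, so that overlapping tufts can be distinguished, and record their positions relative to the body outline.

The legend should state that the specimens were protease-treated to label flame cells selectively. Nothing in these images calls for a repeat or a change of protocol.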